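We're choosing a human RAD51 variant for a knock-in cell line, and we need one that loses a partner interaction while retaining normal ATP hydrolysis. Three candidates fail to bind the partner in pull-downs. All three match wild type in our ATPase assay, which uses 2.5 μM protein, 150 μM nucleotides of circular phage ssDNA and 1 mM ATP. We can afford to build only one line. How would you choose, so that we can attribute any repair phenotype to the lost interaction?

Repeat the ATPase comparison around 7.5 μM nucleotides before committing to any candidate. That supplies 3 nucleotides per protomer, whereas you used 60. Wild-type RAD51 loses speed once ssDNA goes well past its optimum, and variants may not lose it equally. One of your candidates could have almost a twofold turnover defect, whose consequences you would then blame on the missing interaction.

1. Give most of your effort to DNA curves for all four proteins. Keep 2.5 μM protein and 1 mM ATP, and use 0, 2.5, 5, 7.5, 10, 15, 25 and 75 μM nucleotides. Make sure you have captured wild type's highest rate.

2. Overlay the curves. A candidate that tops out at the same DNA concentration but at a lower rate probably has a turnover problem unrelated to weak binding. One that needs more DNA may bind or assemble poorly, so verify its concentration and run a separate binding assay. Either defect would confound your cell line.

3. Look at absolute rates with little or no DNA. Raised basal hydrolysis can accompany a reduced maximum, and fold stimulation alone won't distinguish the two.

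4. Take the remaining candidates and wild type to their common optimum, and vary ATP from 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]) with [E] = 2.5 μM. Your present assay could miss a severalfold change in Km.

5. Test strand exchange, which you cannot infer from hydrolysis.

Choose the candidate that matches wild type in peak position, peak height, kinetic constants and strand exchange. Direct evidence for this masking is narrow, and the optimum may move with the buffer, so all three could still pass. Your own titrations will settle that before you spend months on cells.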